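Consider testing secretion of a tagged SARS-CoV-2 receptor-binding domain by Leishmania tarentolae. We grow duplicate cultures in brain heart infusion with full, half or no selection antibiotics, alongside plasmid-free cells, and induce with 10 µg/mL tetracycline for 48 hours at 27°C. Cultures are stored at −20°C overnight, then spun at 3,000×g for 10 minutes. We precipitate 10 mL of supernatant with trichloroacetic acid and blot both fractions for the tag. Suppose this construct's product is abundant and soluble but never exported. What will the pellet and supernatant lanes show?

I'll follow one cell. For 48 hours it swims in rich medium at 27°C, filling with tagged protein that it cannot export. Some neighbours die and leak, perhaps more under full selection. In a healthy culture I would roughly guess a few percent, which could give a faint band after concentrating 10 mL, but most product would remain inside cells.

Then the whole culture goes to −20°C, with the cell still in its medium and no cryoprotectant. Ice forms, salts concentrate in the remaining liquid, and the cell is dehydrated and its membranes damaged. It has only a membrane and a microtubule corset, with no wall. By the time it thaws, it has very probably ruptured, along with much of the population, and its soluble contents spill into the medium. Only then is it centrifuged. At 3,000×g, carcasses and surviving cells sediment, while the released protein stays up and is efficiently collected by trichloroacetic acid. This release should dwarf leakage during induction.

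Would the controls warn me? Plasmid-free cells burst too, but contain no tag, so their lanes stay blank. All three antibiotic conditions undergo the same freezing, so their agreement would look like robust secretion.

I therefore expect a clear, probably strong, tagged band in the supernatant of every expressing culture, despite there being no export. The pellet will show the remainder and may be the weaker lane, depending on lysis and loading. This blot cannot distinguish secretion from release on thawing.

I would spin the fresh cultures gently, clarify and filter the medium, and only then freeze the fractions separately. I would also probe both for a soluble cytosolic marker. Handled that way, this construct should give a strong pellet band and little or nothing in the supernatant.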